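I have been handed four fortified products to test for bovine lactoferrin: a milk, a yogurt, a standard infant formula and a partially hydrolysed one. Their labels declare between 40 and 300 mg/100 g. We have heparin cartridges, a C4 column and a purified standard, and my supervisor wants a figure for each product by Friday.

My calibration curve cannot reveal protein left in the pellet or missed by the cartridge, so I need spiked and unspiked portions of every product. Percentage recovery is 100 × (spiked − unspiked)/added.

I will begin with two extractions in warm 0.2 M phosphate at pH 8, which often suffices. The hydrolysed formula worries me most, because laboratories get widely different recoveries from that type and the reason is untested.

Anything below 90% gets repeated in fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0. Could I screen these singly? That might mislead me, since they work best together. Heparin binding tolerates this much urea, but I must not leave the mixture at pH 8, where it recovers less. For products under 100 mg/100 g, I will allow time to pool two or three extractions.

That recipe rests on one laboratory's evidence, so I will spike again before trusting it. My report should specify heparin-binding lactoferrin, since fresh spikes cannot vouch for protein denatured in manufacture.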